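"No better than bare steel, so the coating does nothing" is a tempting misreading of an antiviral test. During prolonged wet contact, steel alone can greatly reduce the virus recovered, as comparison with inert plastic reveals. Two samples can agree because both have changed, and only an unaffected reference shows it.

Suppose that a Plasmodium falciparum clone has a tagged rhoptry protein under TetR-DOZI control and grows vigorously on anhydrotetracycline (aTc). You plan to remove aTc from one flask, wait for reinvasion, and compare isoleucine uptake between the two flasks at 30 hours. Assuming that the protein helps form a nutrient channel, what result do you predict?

Notice that the reference flask is itself engineered, so it may already show some of the loss being sought.

| Coating test | Knockdown |
|---|---|
| Coated steel | Clone without aTc |
| Bare steel | Clone with aTc |
| Inert plastic | Unmodified parent |

Uptake may fall on withdrawal, but any shared defect will make the drop understate the protein's role. Even a flat result is possible, inviting the false verdict that the protein is irrelevant.

**What to remember:** A vigorous line on aTc can already transport poorly, probably because rescue is incomplete, although you cannot predict which lines will. Within-line ratios cancel this defect.

**What to do:** Measure initial uptake per cell in stage-matched parent and clone, each with and without aTc. Set both clone values against the parent's. If they are equal but low, report impairment with no detectable further effect of depletion, and make no claim that normal levels are unnecessary.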